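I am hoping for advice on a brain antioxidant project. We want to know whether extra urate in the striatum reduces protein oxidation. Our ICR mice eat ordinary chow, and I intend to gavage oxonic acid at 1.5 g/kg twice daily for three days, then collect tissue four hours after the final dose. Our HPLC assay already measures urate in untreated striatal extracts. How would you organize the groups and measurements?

Most people would compare inhibitor with saline, reasoning that an oral dose well above the injected ones must double urate. Your schedule, however, can leave even plasma urate near saline levels at four hours. Unchanged protein oxidation would then tell you nothing about urate. I would proceed as follows.

1. Plan on a plasma ratio near one for your current regimen. Accept outside effect sizes only when the animals, route, dose, duration, diet and sampling time match yours.

2. Try adding 1.5 g/kg inosine to every dose. Expect only around 120 µM in plasma, which is low normal for a person. Another candidate is oral potassium oxonate alone, 250 mg/kg daily for a week, which can raise serum urate in Kunming mice. You would need to establish its size and timing and check for the accompanying kidney injury, which could confound your endpoint.

3. Run a pilot before committing the main cohort. This matters most, because these expectations rest on little evidence and results differ among laboratories. Include saline and inhibitor, plus inosine and the combination if you use the precursor. Sample at roughly one, two, four and eight hours so that a brief peak is not overlooked.

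4. Measure striatum as well as plasma. The combination can raise circulating urate while tissue urate stays unchanged.

5. Put plasma straight into ice-cold 5% perchloric acid and assay it within a day. Make fresh urate stock at about 0.5 mg/mL, since concentrated alkaline stocks can crystallize in the refrigerator. Start with a top plasma standard near 300 µM, and adjust the range so that saline and inhibitor-only samples are quantifiable in both materials.

6. Interpret oxidation only once striatal urate has risen. Compare the combination with inhibitor alone, using the inosine group to look for the precursor's own effects. Keep to your piloted collection time, because plasma urate drifts back toward baseline within one to three days of stopping.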